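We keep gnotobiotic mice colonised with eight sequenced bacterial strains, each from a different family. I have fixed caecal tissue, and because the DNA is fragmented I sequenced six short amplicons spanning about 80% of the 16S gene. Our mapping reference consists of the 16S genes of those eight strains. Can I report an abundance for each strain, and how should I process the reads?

Go ahead and report one abundance per strain. Exact identification becomes a problem when reads are matched to a large unclustered collection, where near-identical entries often differ only outside the amplicons and most remain tied even with six regions. Your candidates are eight strains from eight families, so they differ at many positions within the regions you read. There is no crowd of close neighbours, and no reason to discount your expected resolution.

Assign reads to regions by primer, remove the primers and filter for quality. Match them to the corresponding segments of your references, noting any region that a strain is not predicted to amplify. Fit a single abundance vector to all regions by maximum likelihood, pooling each strain's gene copies under its name. If you want cell proportions, divide each strain's pooled abundance by its 16S copy number and renormalise.

Include extraction blanks and a known mixture of the eight strains to check for contamination and amplification bias. Investigate any substantial set of unmatched reads as you normally would.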